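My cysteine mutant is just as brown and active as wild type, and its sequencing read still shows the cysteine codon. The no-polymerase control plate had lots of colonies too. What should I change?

You most likely picked surviving parental plasmid, so the protein is wild type. Colonies without polymerase point to incomplete DpnI digestion.

1. Reduce the template to 1 to 5 ng per 50 µL reaction. Use plasmid from a dam-positive strain such as DH5α, since DpnI needs methylated DNA.
2. Add 1 µL of fresh DpnI, mix thoroughly and digest for two hours at 37 °C.
3. Check 5 µL on a gel. If there is no product, try an annealing gradient with 3% DMSO.
4. Repeat the no-polymerase control, which should be nearly empty. Plate untransformed cells too, to check the antibiotic.

Sequence three or four colonies before expressing again. If background persists, switch to back-to-back primers, then gel-purify, phosphorylate and ligate the product.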